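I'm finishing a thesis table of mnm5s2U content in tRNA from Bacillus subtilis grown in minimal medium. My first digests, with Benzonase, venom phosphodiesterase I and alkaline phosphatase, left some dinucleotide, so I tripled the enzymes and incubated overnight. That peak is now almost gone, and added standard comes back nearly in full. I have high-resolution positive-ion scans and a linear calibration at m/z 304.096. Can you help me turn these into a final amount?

A number taken straight from that calibration could be too low. Driving this digestion harder removes the dinucleotide, but apparently turns part of it into an unidentified product 154 Da heavier than mnm5s2U. Your added standard was already free, so it cannot test what happens during release from RNA.

First, reopen both the mild and the overnight runs. Plot m/z 458.1 ± 0.2 at all retention times, beside 304.096 and the dinucleotide at 610.121. Tighten the window around any candidate, inspect its isotopes, fragment it to find the modified base, and make sure the enzymes alone do not give it.

Next, divide each form's area by its own response factor and add the results. Check whether that sum survives changes in enzyme dose and incubation time. Ideally, digest a known quantity of modified oligonucleotide too, since the evidence so far is qualitative and supports no standard correction.

If both heavier forms are negligible, use your calibration. Otherwise, unless you can calibrate them, tabulate free mnm5s2U as "at least" that amount, and mark any equal-response sum as semiquantitative.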